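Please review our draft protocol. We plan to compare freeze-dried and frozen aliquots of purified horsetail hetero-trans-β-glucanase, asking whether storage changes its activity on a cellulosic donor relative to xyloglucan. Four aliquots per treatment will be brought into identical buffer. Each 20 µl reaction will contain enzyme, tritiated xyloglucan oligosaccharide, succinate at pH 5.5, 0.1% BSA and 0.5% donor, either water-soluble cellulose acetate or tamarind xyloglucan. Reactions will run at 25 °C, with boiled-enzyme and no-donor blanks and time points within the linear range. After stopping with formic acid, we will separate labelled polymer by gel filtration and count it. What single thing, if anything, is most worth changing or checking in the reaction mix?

We are measuring a ratio of two activities, so simple loss of enzyme on drying or thawing cancels. We need only worry about something in the mix that affects the two donors differently and also depends on storage history.

We can start with BSA. At 0.1%, each reaction holds 20 µg, or about 15 µM, which should comfortably cover the tube surface and limit adsorption of dilute enzyme. With insoluble cellulose, it could also alter the apparent specificity by blocking unproductive binding to the fibres. Both our donors are dissolved, however, and both treatments receive the same BSA. Could its weak esterase activity change the cellulose acetate? A 0.5% solution contains roughly 25 mM glucose residues and, at the low substitution that gives water solubility, perhaps 15 to 20 mM acetyl groups. That is about a thousand per albumin molecule, far beyond what such a sluggish catalyst should remove during an assay. Spontaneous deacetylation is also very slow at pH 5.5 and 25 °C.

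Next, equal weights of the donors do not provide equal numbers of cleavable sites, and the xyloglucan will probably be more viscous. But diffusion across a micrometre takes well under a second, and the difference in available sites is common to both treatments. It limits us to describing relative activity at these donor concentrations, which is enough for our question.

Finally, freeze-drying might leave altered salts or pH, but bringing the aliquots into identical buffer deals with that. Trapped or adsorbed tritiated acceptor could inflate the smaller signal, but the boiled-enzyme blanks measure this for each donor, and the no-donor blanks reveal any substrate carried in with the enzyme. Linear time courses guard against substrate depletion and continuing inactivation.

None of these effects is likely to create or hide a storage-dependent shift in the ratio, so we can run the reaction mix as drafted.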